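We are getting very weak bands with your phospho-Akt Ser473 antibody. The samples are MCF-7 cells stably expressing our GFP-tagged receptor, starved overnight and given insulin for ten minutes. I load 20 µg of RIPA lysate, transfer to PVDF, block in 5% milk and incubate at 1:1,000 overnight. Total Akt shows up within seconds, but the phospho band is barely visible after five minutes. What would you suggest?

The likeliest problems are phosphate loss during lysis and antibody incubation in milk.

- Lyse on ice with fresh phosphatase inhibitors, such as 10 mM sodium fluoride, 10 mM beta-glycerophosphate and 1 mM orthovanadate.
- Block and dilute the primary in 5% BSA in TBST, since milk can weaken phospho signals.
- Stimulate with fresh 100 nM insulin, as dilute stocks lose activity.

On the next blot, run parental and receptor-expressing cells with and without insulin, alongside a known positive lysate. If only the positive works, suspect stimulation or lysis. If parental cells respond and yours don't, your receptor or clone may be dampening signalling. If everything is weak, try 40 µg, 1:500 primary and a more sensitive substrate, then send us the blot and lot number if it still fails.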